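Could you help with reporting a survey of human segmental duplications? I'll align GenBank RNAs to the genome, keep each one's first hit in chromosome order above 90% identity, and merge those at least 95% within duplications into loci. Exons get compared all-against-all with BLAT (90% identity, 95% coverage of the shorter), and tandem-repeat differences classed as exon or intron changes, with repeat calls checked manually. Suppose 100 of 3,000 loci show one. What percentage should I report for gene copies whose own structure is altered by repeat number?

The obvious figure is 100 out of 3,000, or 3.3%. However, that requires each RNA to be assigned to the copy that produced it. Segmental duplicates typically exceed 90% identity, so your rule will routinely send their RNAs to whichever copy comes first. An RNA with a different repeat count can then create a false exon or intron change there, while its true locus disappears from the count. Manually confirming the repeat won't establish the RNA's origin.

Both numerator and denominator are affected, so these counts support no percentage for individual copies. Realign to the best hit, require copy-distinguishing bases, set aside ties, and report the recalculated fraction among confidently assigned loci.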